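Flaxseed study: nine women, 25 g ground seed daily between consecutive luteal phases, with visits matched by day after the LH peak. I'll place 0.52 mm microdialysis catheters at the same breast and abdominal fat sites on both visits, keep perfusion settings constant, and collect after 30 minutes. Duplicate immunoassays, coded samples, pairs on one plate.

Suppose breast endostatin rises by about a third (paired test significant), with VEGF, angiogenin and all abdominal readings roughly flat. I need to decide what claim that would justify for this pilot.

My first thought is whether the second visit could read higher simply because it is the second. Endostatin is cleaved from collagen XVIII, so tissue repair could release it, and scarring could change probe recovery. To explain this result, though, a half-millimetre track would have to raise endostatin by a third about four weeks later, in breast alone, while leaving VEGF and angiogenin unchanged. Such a small wound should have largely settled, and the new catheter is unlikely to follow exactly the same path. A general recovery change should also move angiogenin, a protein of broadly similar size, and the abdominal site was punctured twice without any shift. I think that explanation is unlikely.

I also consider the fresh insertion, since thirty minutes may not clear all the acute injury response. But the wait and perfusion are identical at both visits, so that contribution should be similar within each pair. It limits how I read absolute concentrations more than it threatens the change.

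Then there is the lack of an untreated group. Breast tissue responds to hormones, but matching by day after the LH peak removes the main source of systematic variation. The remaining differences between cycles should scatter in both directions, and they would have to line up across most of nine women to produce this rise. That is possible but not my leading explanation.

I would claim that, in this pilot, one cycle of 25 g ground flaxseed daily was associated with a rise of about a third in extracellular breast endostatin, with no detectable change in VEGF, angiogenin or abdominal fat readings. I would give the confidence interval and describe it as preliminary evidence of a local effect that merits a controlled trial. It would not yet show reduced angiogenesis or lower cancer risk.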